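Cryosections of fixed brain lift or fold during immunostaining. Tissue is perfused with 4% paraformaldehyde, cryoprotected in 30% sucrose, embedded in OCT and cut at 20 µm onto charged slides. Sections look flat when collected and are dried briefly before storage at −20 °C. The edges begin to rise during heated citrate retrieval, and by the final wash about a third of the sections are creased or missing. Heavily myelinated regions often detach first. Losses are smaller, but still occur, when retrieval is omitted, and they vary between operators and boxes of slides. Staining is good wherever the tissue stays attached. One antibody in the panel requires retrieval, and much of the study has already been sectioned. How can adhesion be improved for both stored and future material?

The likeliest cause is insufficient drying, with hot citrate lifting tissue that never bonded properly. Fixed, lipid-rich white matter adheres particularly poorly, and old or damp slides probably explain the differences between boxes.

- For stored slides, let the closed box reach room temperature, then dry the slides overnight at 37 °C or for 30 to 60 minutes at 50 to 60 °C. Post-fix in 4% paraformaldehyde for ten minutes and rinse before retrieval.
- Retrieve in a water bath at 70 to 80 °C for 30 to 40 minutes, and let the slides cool in the buffer. Have everyone wash by gentle immersion without shaking.
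- For future sections, use fresh adhesive slides such as Superfrost Plus Gold, or chrome alum gelatin coating. Dry for at least two hours, then freeze in sealed boxes with desiccant.

Test spare sections from one box first, comparing your current method with extra drying plus post-fixation, gentler retrieval, and both. Score the whole antibody panel as well as attachment, since baking and fixation can weaken some epitopes.

If losses persist, try five minutes in 1% SDS at room temperature instead of heating, or stain for the demanding antibody on adjacent sections. Uncut brains can be sectioned at 30 to 40 µm and retrieved and stained free-floating.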